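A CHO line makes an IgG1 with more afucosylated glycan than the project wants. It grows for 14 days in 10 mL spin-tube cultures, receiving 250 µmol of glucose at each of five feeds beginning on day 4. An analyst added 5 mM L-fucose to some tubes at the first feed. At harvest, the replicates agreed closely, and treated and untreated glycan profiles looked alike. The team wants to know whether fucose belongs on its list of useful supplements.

Start with how the profile arises. Cells make GDP-fucose, the donor for fucosylation, from glucose, and can also salvage it from supplied fucose. Harvested antibody accumulates over many days, so its glycans reflect the supply throughout production.

For a bolus B and n glucose feeds of size S, fucose's share of fed sugar is B/(B + nS). Here that is 50/(50 + 1,250), or about 4% by moles. The flat result describes only that small, one-time exposure, however well the tubes agree.

To control the share, fix total sugar and give f × S of fucose with (1 − f) × S of glucose at every feed. The share becomes nfS/nS = f, which can be large without increasing total sugar. A precursor that seemed inert may then work. The retest follows directly.

1. Choose f = 0, 0.08, 0.17, 0.33 and 0.67, starting on day 4.
2. Divide amounts by stock concentrations. For f = 0.33, each feed takes 165 µL of 0.5 M fucose and 84 µL of 2 M glucose.
3. Measure glucose, viability and osmolality. Fucose supplies little energy, so reduce f if glucose is exhausted. Topping up would break the equality above.
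4. Subtract high-mannose from total afucosylated glycans, then normalize to controls. Fucose can lower both, and subtraction isolates complex afucosylation.
5. Select the smallest useful f with acceptable titer, probably near the middle. High fractions can cost about a fifth of titer.
6. Confirm with the production line in pH-controlled reactors, where shifts can be larger.

This arithmetic does not prove competition with glucose, because dose and timing changed along with the share. Laboratories also report mixed outcomes. Check by giving additional tubes identical fucose doses on the same days with full glucose. Until the retest is done, list fucose as inactive under the bolus regimen only.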